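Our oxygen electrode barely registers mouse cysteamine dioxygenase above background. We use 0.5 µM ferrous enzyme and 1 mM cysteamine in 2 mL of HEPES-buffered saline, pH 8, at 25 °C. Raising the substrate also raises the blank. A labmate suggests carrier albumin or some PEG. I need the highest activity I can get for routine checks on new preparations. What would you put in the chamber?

I would make over half the volume glycerol and skip both suggestions. BSA and PEG-200 inhibit this enzyme, as does sucrose. Glycerol specifically activates it, probably by promoting bidentate cysteamine binding at the iron. At your substrate concentration, 55% should give five to six times the aqueous rate, whereas 10% would hardly help.

For your chamber, combine 1,376 µL of 80% glycerol by volume, 80 µL of 0.5 M HEPES (pH 8) and 100 µL of 1 M NaCl. Allow for glycerol in the protein stock, and add water so that the finished reaction is 2 mL. Aerate thoroughly at 25 °C before closing, keep stirring, and inject enzyme followed by fresh cysteamine. Use only the early slope.

This effect has had little independent checking, so try 0 and 40% alongside it, with an electrode calibration and a blank in each medium. Verify the improvement by assaying hypotaurine against matching standards, as oxygen uptake can be uncoupled. Then hold the winning percentage constant for every preparation you check.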